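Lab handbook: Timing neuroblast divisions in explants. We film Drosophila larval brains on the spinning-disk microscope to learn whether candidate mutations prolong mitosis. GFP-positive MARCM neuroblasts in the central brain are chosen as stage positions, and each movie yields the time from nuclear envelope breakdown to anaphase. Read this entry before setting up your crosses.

1. Put a GAL4-independent red marker distal to the FRT on the GAL80 arm. Neuroblasts can heritably silence intact tub-GAL80, so some green cells remain heterozygous and pull timings toward normal.
2. Count green neuroblast clones per lobe in unshocked siblings, including empty lobes, because background differs greatly among insertions.
3. Score the red channel before viewing divisions, so timing cannot sway you. Only neuroblasts lacking red count as mutant.
4. Report how many failed verification, and retain every verified cell, since a mutant that divides on time is real evidence.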